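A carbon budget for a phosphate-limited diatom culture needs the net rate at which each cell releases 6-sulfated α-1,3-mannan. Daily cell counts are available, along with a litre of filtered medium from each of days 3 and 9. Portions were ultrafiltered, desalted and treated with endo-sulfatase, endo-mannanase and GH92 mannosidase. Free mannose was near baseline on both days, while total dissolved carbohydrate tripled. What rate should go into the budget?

The rate depends on two concentrations, so begin with how a concentration becomes a signal. A volume V at concentration C delivers a mannan mass m = RCV, where R is the recovery during preparation. The signal is then

S = B + kfm.

Here B is background, k is the response per mass of fully digested mannan, and f is the fraction digested. A baseline reading implies little mannan only if k and f are both substantial.

First, secure f. Ultrafiltration retains other polymers, and in that mixture active enzymes can give f near zero. Support for this is qualitative and no inhibitor has been identified, but it leaves the present readings inconclusive. Fractionate the medium by anion exchange, starting with a 1.35 M NaCl wash and a 2.5 M elution. For an unfamiliar strain or resin, locate mannose-rich salt steps by acid hydrolysis. Desalt, then digest with all three enzymes in excess (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts.

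Second, secure k. The digest yields mostly mannose-6-sulfate, so k is tiny for a free-mannose assay. Use PAHBAH, or add an exo-acting mannose-6-sulfate sulfatase. Obtain k from digested pure mannan and B from a heat-inactivated control.

Third, test f by adding equal mannan spikes to purified sample and buffer. A smaller gain in the sample requires further purification. With matching gains, take m = (S − B)/k, scaled to the whole eluate.

Fourth, measure R by running a known amount through the column, expecting about 0.8. Preparative yield can be far lower and is no substitute. Then C = m/(RV).

Finally,

net rate per cell = (C on day 9 − C on day 3)/A,

where A is the area under the curve of cell density against time. Quantification is not established across species, so verify recovery for this culture on both days.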